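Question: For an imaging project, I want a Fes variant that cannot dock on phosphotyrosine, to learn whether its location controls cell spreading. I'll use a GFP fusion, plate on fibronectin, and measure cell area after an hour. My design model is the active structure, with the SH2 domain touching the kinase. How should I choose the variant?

Best answer: Your targeting module also helps switch the enzyme on, and editing a shared part often costs more than one function. In an RNA helicase, for instance, a mutation intended only to stall ATP turnover can loosen partner binding too, possibly through a shape change. Here you might lower kinase activity along with docking, then mistakenly put poor spreading down to location.

The customary pocket arginine mutation can perturb the activating surface of a folded, unliganded SH2 domain. The evidence is limited to methionine in Fes, and doesn't establish a weaker contact. Compare several candidates with wild type by ligand-free ¹H-¹⁵N HSQC in matched buffer, and plot the changes on your structure. Look for one that abolishes binding while leaving the interface peaks in place.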